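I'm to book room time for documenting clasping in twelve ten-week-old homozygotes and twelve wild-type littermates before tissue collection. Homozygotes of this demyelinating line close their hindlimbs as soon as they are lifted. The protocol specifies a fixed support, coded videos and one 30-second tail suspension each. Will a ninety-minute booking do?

Strain background can affect posture, but littermate controls take care of that.

The short observation needs more thought, because stopping early turns a slow response into an apparent absence. Some bone ceramics, for instance, leave red blood cells intact for an hour yet burst many within a day. Similarly, mildly neuropathic mice can stay spread for a minute or two, and finding them takes six filmed minutes, with angles measured early and late.

That trap requires a sign that arrives after the cutoff. My only affected group closes immediately, so 30 seconds captures it, and hanging these mice longer would add stress without aiding detection.

I'll run the protocol as written. Twenty-four mice at three minutes each, including handling, come to 72 minutes, so the booking will do.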